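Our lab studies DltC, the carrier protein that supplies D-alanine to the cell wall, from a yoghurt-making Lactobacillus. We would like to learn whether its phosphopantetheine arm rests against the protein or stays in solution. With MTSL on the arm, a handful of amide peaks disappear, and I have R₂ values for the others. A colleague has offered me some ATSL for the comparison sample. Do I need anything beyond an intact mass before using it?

You do, because a mass tells you what is attached and says nothing about its conformation. Although ATSL resembles MTSL, it can curb the arm's motion and leave it in two slowly interconverting states. The amides closest to the label then give paired peaks. Referencing to half a signal roughly doubles the intensity ratio, which could persuade you that the arm stays farther away than it does. This is not established for carrier proteins generally, so DltC may or may not do it.

Your existing sample makes a safer control. When its paramagnetic experiments are done, add ascorbic acid in fivefold molar excess from a 200 mM stock and hold it at 25 °C for two hours. Keep DTT and TCEP out, as they break the linkage. Confirm the pH, let the vanished peaks reach a plateau, and check against holo DltC that none has split. Repeat the R₂ series and subtract these rates from the paramagnetic ones.

Look for contacts beyond about 12 Å from the attachment serine, since even an undocked arm broadens nearer amides.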